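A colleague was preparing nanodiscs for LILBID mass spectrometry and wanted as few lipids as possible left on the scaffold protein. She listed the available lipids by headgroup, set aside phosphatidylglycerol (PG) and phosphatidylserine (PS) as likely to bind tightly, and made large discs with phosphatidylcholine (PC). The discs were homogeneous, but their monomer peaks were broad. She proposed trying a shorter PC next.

Shortening PC is unlikely to help, because its retention stays high. Her exclusion of anionic lipids was the mistake, since dioleoyl PG and PS cling no more than dioleoyl PC. She should make dimyristoyl PG discs, expecting roughly half the attached lipid, and then try a smaller scaffold for a further modest reduction. As the evidence is narrow, she should compare well-formed empty discs in negative-ion mode at constant laser energy. Dividing each monomer's extra half-height width over bare scaffold, in daltons, by lipid mass gives the comparison.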